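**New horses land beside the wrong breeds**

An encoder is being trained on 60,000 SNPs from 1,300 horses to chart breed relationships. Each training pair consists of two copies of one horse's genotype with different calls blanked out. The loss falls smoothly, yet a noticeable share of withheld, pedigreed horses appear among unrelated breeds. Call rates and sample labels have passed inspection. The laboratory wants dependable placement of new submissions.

The first response is usually to blank more markers. Expect little improvement, because the type of corruption matters more than its amount.

**Possible cause:** Visible calls remain exact, so the encoder may be memorizing horses. This mechanism is unconfirmed.

**Fix:** Retrain with unflagged allele flips, which can cut errors to roughly a quarter.

1. Whenever a copy is made, pick separate flipping and blanking probabilities uniformly from 0 to 0.99. Keep the high ceiling, however unnatural it looks.
2. Move each marker selected for flipping by one allele. Either homozygote becomes 1, and 1 becomes 0 or 2 equally often.
3. Blank afterward, and one-hot encode all four states.
4. Hold the network and loss fixed to isolate the change.

**Verify:** Evidence across architectures and populations is thin. Test ceilings of 0, 0.5 and 0.99 for both operations in combination, with repeated seeds. Label withheld horses from their three closest training neighbors, treating a one-point difference as inconclusive. Groups given the same 20% of missing markers should still sort by breed.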